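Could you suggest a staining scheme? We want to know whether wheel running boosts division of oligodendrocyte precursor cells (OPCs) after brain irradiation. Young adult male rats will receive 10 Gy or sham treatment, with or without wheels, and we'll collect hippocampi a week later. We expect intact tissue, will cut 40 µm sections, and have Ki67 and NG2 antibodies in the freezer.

With just those antibodies, NG2 alone would decide which dividing cells are OPCs. A marker earns its reputation in a few conditions, and elsewhere it may label cells that nobody checked. When rat fat stromal cells are reprogrammed, for instance, the oligodendrocyte marker O4 appears on cells that haven't fully converted.

Your extra cells would be microglia. Even without a lesion, they can label for NG2 and stay branched while dividing, and you should expect about eight times as many in division at your dose and time. OPC counts would run high, and an effect of exercise on microglia could pass for an effect on precursors.

So don't call a branched, nonvascular NG2+/Ki67+ cell an OPC until you've excluded the microglial marker Iba1. Stain all three together in every group. Take confocal stacks at 0.5 µm steps, and require labeling around the Ki67+ nucleus itself. Count Iba1+ cells as microglia or macrophages regardless of NG2, and nonvascular NG2+/Iba1− cells as presumptive OPCs.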